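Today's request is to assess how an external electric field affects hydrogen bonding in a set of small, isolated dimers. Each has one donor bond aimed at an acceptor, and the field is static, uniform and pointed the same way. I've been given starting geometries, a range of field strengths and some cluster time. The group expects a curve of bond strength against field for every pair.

Most people would begin by plotting the hydrogen-to-acceptor distance and calling shorter stronger. Under a field, though, that distance can sit still while the donor polarizes and binding grows. Turning to the contact's force constant would only give me local stiffness. I should calculate what it costs to pull the partners apart with the field still on.

I'll start with dimer optimizations and harmonic frequencies at each field, using CCSD/aug-cc-pVTZ. I must stop the program from rotating the coordinates and stay with one conformer per pair.

Every field also gets its own monomer optimizations, with dipoles along the field. This is what makes the curves meaningful, since the field lowers monomer energies whether or not any bond forms.

Next come CCSD(T) single points, taken to the basis set limit with (64E₄ − 27E₃)/37, where E₃ and E₄ are the triple- and quadruple-zeta correlation energies. Each curve is then D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), rising as the bond strengthens. I'll mention that it counts monomer distortion and reorientation.

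For corroboration, I'll pick out the donor stretch by its displacement vectors and put Δν = ν(F) − ν(0) alongside, checking for donor bond lengthening and for how far the lone monomer shifts. A plot of Δν versus D will reveal where the red shift is a fair guide. It ought to be qualitatively useful beyond about 0.5 V/Å, but in that neighborhood it can appear while binding is level or slipping. There I'll trust D. The evidence for that boundary is thin, so I'll find it pair by pair.

Any mechanistic claim will need symmetry-adapted perturbation theory in the field, benchmarked against coupled-cluster interaction energies with the monomers fixed in their dimer shapes and orientations. I should also warn the group that floppy pairs like the ammonia dimer may become unstable, and that convergence may fail beyond about 1.5–2.5 V/Å.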